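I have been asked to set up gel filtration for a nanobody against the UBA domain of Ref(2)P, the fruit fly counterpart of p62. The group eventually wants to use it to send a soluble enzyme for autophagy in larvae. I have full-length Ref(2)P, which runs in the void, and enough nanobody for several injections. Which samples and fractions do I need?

My instinct is to watch the void, since PB1 is untouched. But a UBA nanobody can break up p62 oligomers, shifting them later, near a PB1 mutant. That rests on one binder, so I must test ours in the fly system.

I will run wild type, a verified assembly-defective mutant and nanobody alone, then titrate to saturating excess and collect throughout. If full-length protein moves toward the mutant on gels, I will confirm particle loss by negative stain. A disruptive binder might clear only densely clustered cargo, so our soluble enzyme would need one that preserves oligomers.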